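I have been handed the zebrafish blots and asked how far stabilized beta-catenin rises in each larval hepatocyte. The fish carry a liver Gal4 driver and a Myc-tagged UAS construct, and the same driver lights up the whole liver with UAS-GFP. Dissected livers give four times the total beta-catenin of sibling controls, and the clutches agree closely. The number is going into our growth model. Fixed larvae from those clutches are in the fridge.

Writing down "fourfold per hepatocyte" could describe a level that almost no cell has. A lysate gives that same answer if one cell in five rises sixteenfold and the others stay put. GFP only tells me where Gal4 works, and beta-catenin could be made or destroyed differently from cell to cell. I don't know how common that is, so I need to look.

I'll stain the fixed larvae and their controls for beta-catenin, find every cell by DAPI, and measure background-subtracted, unsaturated intensities. If the entire distribution moves up together, fourfold stands. If it splits, I'll set a cutoff from the controls and count the responding fraction, f, in each fish.

The responders' mean is then R = 1 + (4 − 1)/f, assuming similar cell sizes and baselines and no change in the rest. Faint induction below my cutoff would make R too high, while stray gut tissue in the lysate would make it too low. I'll bootstrap over clutches, shift the cutoff, and compare R with the images. Then I'll model growth separately for each population and weight the outputs by their fractions.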